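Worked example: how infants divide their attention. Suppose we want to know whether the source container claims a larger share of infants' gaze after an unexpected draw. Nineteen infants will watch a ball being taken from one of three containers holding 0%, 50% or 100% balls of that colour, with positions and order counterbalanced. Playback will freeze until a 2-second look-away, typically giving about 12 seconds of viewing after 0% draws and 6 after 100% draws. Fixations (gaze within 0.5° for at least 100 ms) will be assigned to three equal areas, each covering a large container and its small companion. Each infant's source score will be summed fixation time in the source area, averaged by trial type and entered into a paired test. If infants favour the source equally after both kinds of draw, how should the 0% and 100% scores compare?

It is tempting to expect equal scores, since equal preference sounds as though it should produce equal looking at the source. A higher score after 0% draws would then seem to show that surprise directs attention there.

However, summed fixation time is the source's share of gaze multiplied by the total time spent fixating, and the infant controls that total. If totals merely varied between infants, pairing would deal with it. Here they differ systematically between the very conditions being compared, at about 12 seconds against 6.

Suppose an infant gives the source 40% of its gaze on every trial, and nearly all viewing time is spent fixating the three areas. Its score will be roughly 4.8 seconds after 0% draws and 2.4 seconds after 100% draws. The paired test could easily find that difference significant, although preference has not changed at all. Time on the other two areas would double too. Equal area sizes and counterbalancing do nothing to remove this.

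To measure share, divide source fixation time by fixation time across all three areas on each trial, average those proportions by trial type within each infant, and run the paired test on them. Report total looking separately as the measure of overall interest.

With equal preference, then, the planned 0% scores should be about twice the 100% scores, and only the proportions should match.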